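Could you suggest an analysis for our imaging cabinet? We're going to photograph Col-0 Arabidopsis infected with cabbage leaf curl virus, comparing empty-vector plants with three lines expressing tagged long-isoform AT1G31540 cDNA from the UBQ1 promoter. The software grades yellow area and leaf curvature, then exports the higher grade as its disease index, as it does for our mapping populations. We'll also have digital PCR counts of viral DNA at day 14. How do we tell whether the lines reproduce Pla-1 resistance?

Most people would first look for an index as low as Pla-1's, but that could reject a working gene. This construct greatly reduces yellowing and cuts viral DNA roughly tenfold or more through two weeks, while curling barely changes. Your software will report the curling and hide the benefit. Export the colour and curvature grades individually, and test each against infected empty-vector plants by Mann–Whitney. Divide control viral load by each line's load. Call the gene protective when independent lines have less virus and at least one milder symptom, however curled they remain.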